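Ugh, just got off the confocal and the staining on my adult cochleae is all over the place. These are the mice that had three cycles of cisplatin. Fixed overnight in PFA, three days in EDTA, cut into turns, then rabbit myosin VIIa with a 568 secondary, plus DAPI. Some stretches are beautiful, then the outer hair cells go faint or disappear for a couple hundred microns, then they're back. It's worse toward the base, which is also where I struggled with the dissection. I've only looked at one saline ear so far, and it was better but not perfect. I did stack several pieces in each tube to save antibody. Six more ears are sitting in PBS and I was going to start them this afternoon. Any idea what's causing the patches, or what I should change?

I'd suspect uneven antibody access from stacking, mixed with real cisplatin loss, which is also worst basally. Check DAPI in the gaps on today's slides.

1. Orderly outer hair cell nuclei with faint myosin mean poor staining. Give each piece its own well, rock overnight in primary with 0.3% Triton, and remove any overlying tectorial membrane.
2. Missing nuclei with intact supporting cells mean real loss. Phalloidin will show the scars.
3. Torn tissue or missing supporting cells mean dissection damage. Add a day of EDTA if the bone still resists.

Make sure your stacks go deep enough, since undulating tissue can mimic gaps. This afternoon, run just one saline and one cisplatin ear with phalloidin added. The rest will keep at 4°C in PBS with 0.02% azide.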